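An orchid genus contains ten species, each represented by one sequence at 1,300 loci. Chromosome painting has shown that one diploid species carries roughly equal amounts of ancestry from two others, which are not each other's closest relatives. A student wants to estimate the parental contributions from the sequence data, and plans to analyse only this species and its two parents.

The three-species bpp analysis is a reasonable choice. Dropping species is risky when single sequences are used to detect introgression of a few percent, because the verdict can change with the species and other events modelled. Such cases need comparisons that include every species.

This orchid's mixed ancestry is independently established and close to half. Fit the hybrid model with a uniform prior on the contribution φ, confirm convergence, and report φ with its interval. Strong events appear more stable, though the evidence is limited, and comparing random halves of the loci is a cheap check.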